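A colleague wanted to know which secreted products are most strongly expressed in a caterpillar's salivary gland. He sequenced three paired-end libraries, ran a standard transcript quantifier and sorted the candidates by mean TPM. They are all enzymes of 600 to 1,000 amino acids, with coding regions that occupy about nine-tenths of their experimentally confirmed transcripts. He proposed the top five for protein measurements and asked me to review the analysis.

Sorting by whole-transcript TPM is the routine choice, and its weakness is that it credits a gene for reads wherever they land. That matters for short secreted peptides, where a tiny coding region may sit beside a long 3′ UTR with much deeper coverage. A scarce product can then look dominant, and the remedy is to rank on coding-region depth and examine where the reads lie.

His candidates are built differently. Each has roughly two to three kilobases of coding sequence, accounting for nearly all of its confirmed transcript. There is no tiny coding region for an extensive UTR to swamp. His TPM values already describe mainly protein-coding RNA, and a recount between start and stop codons should give much the same order.

I recommend keeping the analysis as it stands: calculate TPM in each library, average the three values and take the highest five forward. The write-up should call them the most highly expressed candidates. The planned protein measurements will address how much of each enzyme is actually in the saliva.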